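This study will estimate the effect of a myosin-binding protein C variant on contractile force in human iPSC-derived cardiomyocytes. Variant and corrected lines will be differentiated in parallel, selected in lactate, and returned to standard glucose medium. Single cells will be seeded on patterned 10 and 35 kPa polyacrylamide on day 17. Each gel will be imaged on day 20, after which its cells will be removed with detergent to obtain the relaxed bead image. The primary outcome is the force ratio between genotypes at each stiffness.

**Standard medium will be retained.** Restoring glucose can complicate experiments that continue toward day 40, because initially strong cells tend to lose force and die earlier, especially on stiff substrates. Continued lactate feeding is the default for those designs. Here, the cells are destroyed on day 20, so there is no period of prolonged culture in which that deterioration could arise.

The work will proceed in six steps.

1. Both lines will be replated with 5 µM Y-27632 and 5% KnockOut Serum Replacement, which will be withdrawn after 24 hours. Medium lots and feeding times will be matched.
2. Reports on medium effects are inconsistent across laboratories, and disease lines may respond differently. Staff will therefore confirm attachment and regular contraction for both lines in the first batch.
3. An operator blinded to genotype will record isolated cells under 1 Hz pacing. Cells that fail to follow will be excluded and counted by line and stiffness, since stiff gels encourage faster spontaneous beating.
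4. Bead displacements will be converted to traction stresses. Stress magnitude will be integrated over the cell area, and the contraction amplitude will be averaged across beats to give one force per cell.
5. Because force is approximately lognormal, its natural logarithm will be modeled with genotype, stiffness and their interaction as fixed effects. Differentiation batch and gel will be random effects.
6. Genotype contrasts will be exponentiated to give ratios of geometric means with 95% confidence intervals. Cell, gel and batch counts will accompany each estimate.

Sample size will allow for ordinary imaging and pacing exclusions, with no added margin for weeks of attrition. The findings will be described as differences at day 20 in glucose medium, and no claim will be made about later maturation or survival.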